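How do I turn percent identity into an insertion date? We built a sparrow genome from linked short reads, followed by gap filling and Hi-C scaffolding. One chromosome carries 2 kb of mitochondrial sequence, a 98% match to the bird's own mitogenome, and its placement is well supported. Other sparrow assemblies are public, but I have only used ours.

People usually divide divergence by a rate, but assembly may have replaced your insertion's bases with real mitochondrial ones, however sound its placement. A true 90% match would be about five times older. The mechanism is inferred and many high matches are genuine, so check first. Find the locus by its flanks in independent sparrow assemblies and compare each copy's identity to the same mitogenome. Presence alone does not validate the bases. If yours is several points higher, resequence it with flank-anchored amplicons or long reads. Date only a corroborated sequence.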